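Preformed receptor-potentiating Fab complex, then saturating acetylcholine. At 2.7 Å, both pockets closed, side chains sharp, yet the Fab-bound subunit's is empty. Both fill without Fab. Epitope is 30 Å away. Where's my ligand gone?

My best bet is that it never got in. A potentiating Fab can stabilise its subunit in the agonist-bound conformation even from 30 Å away. Added first, it may have shut loop C over an empty pocket, making entry too slow for your incubation.

Reverse the order. Incubate with the same saturating acetylcholine for about five minutes, add Fab for 30 minutes with acetylcholine maintained throughout, and freeze. Make Fab-first grids alongside, with both your original acetylcholine exposure and one of several hours. Use fresh agonist, since it hydrolyses.

These are the possibilities, likeliest first:

- The Fab blocks entry kinetically. Acetylcholine first should fill both sites, and the long incubation may partly restore occupancy. Keep agonist in every subsequent buffer, including SEC.
- The Fab lowers that site's affinity. The pocket will then stay empty in either order. Try tenfold more acetylcholine, and compare the aromatic rotamers and cavity volume with your Fab-free structure to see whether the ligand still fits.
- Partial occupancy or processing is hiding a small ligand. This is less likely with the other site clear, but check the unsharpened half maps and run focused classification without alignment in C1. Avoid judging from machine-learning-enhanced maps, which can erase ligands.

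To separate the first two without microscope time, measure radiolabelled acetylcholine binding over minutes to hours, comparing no Fab, Fab first and agonist first. Roughly half the binding with Fab first, but full binding with agonist first, supports blocked entry. Slower dissociation after adding Fab to loaded receptor would strengthen the case, since a shut pocket should also hold ligand in.

If the site stays empty regardless of order, time and concentration, the Fab may be substituting for agonist at that subunit, which could explain the potentiation. Test for Fab-evoked currents and a changed Hill slope, model the pocket empty, and use the Fab-free structure as your doubly occupied reference.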